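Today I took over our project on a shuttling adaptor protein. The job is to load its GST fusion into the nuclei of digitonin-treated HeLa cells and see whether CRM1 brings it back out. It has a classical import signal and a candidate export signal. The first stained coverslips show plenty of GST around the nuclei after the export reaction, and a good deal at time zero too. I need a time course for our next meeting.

I cannot count the staining around the nuclei as export. It is there before export starts, and cargo that adheres to cytoplasmic remnants during loading would look just like it. I need to suppress that adhesion and measure what the nuclei lose.

I will therefore have 0.01% Triton X-100 in both reactions, diluted carefully from an intermediate stock. Leaving it out for the envelope's sake would preserve the background. At this trace level, nuclei can still exclude antibodies and take up cargo.

After digitonin and a wash, I will load for 60 minutes at room temperature. Besides Triton, the buffer gets an energy-regenerating system, 2 µM Ran and 1 µM each of adaptor, importin α, importin β1 and NTF2. Shuttling cargo can accumulate without leptomycin B, so I will omit that.

Next I will wash the unfixed cells and add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and Triton. I will fix at 0, 10, 20 and 30 minutes, stain, and divide nuclear GST intensity by DNA intensity for at least 30 cells per condition and time.

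A leak would also empty nuclei, so loaded cells must hold their cargo when export factors are withheld. Loading itself must depend on receptors and energy. I will carry spare coverslips through all 90 minutes and stain for PARP with no extra detergent step, expecting signal only in a 0.25% Triton control. Since antibodies are roughly 150 kDa, I will also check exclusion of a dextran matched to my cargo.

This additive rests on narrow, qualitative evidence. Before the real run, I will compare it with no blocker and with 1% BSA, keeping processing and exposure constant, and select the cleanest option that passes those controls. Should Triton fail, I can lower it or switch to 10 mg/mL BSA. I will not assume our usual 1 mg/mL is enough.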